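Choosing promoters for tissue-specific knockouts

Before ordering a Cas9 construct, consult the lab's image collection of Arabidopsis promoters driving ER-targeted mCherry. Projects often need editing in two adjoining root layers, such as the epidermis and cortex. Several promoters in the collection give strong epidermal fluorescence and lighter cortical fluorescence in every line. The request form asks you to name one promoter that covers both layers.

1. Treat the cortical signal as unconfirmed. These constructs can also yield free mCherry that crosses plasmodesmata in every line, so a red cortex may never make Cas9.
2. Image thin, magnified sections through cortical nuclei at an exposure suited to them, because localization reveals the signal's likely origin.
3. Accept an ER network surrounding a dark nucleus. Filled nuclei and cytoplasm beside ER-patterned epidermis probably reflect import, although weak expression is possible.
4. Confirm cortical transcription by RNA in situ hybridization before cloning, since brightness cannot establish coverage.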